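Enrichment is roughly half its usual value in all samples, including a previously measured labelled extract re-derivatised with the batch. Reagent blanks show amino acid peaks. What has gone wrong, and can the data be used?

Unlabelled amino acids have most likely contaminated the batch and diluted the label. The drop in your previously measured extract places the problem at drying, derivatisation or injection, so the labelling itself was probably fine.

The main suspect is a shared reagent or solvent, perhaps touched by a syringe used for standards. Next come vials or evaporator needles, then injector carryover. Inject clean solvent, followed by blanks made with old and fresh reagents, with and without the drying step. Peaks only with old reagents mean you should replace them, and peaks only after drying implicate the evaporator. If every derivatised blank has them, try new vials, then change the liner and wash solvents and clean the syringe. Peaks in plain solvent point straight to carryover.

Don't report these enrichments or fit fluxes to them. Re-derivatise retained material once the blanks are clean and the reference extract reads normally, using an untouched aliquot if possible.

If nothing remains, you can subtract blank areas from each isotopologue before natural abundance correction, provided the blanks are consistent and this restores the reference value. Halving requires about as much contaminant as sample, so check that the blanks are that large. Ratios among labelled isotopologues should largely survive after correction, but simply doubling everything is unsafe because dilution depends on each pool's size.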